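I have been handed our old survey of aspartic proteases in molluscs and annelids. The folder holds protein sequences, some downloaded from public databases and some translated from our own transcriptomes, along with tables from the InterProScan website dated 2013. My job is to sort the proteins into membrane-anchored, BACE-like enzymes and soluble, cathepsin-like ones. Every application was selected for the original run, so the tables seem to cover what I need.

A quick sort on these tables could put anchored proteases in the soluble pile. Around 2013, the website could silently omit transmembrane predictions for a query identical to a UniProt entry, while reporting its domains normally. Licensing was the reported reason. Probably recognized sequences received stored matches that excluded TMHMM, whichever boxes were ticked. Our novel sequences would have escaped this, so I could mistake database membership for biology.

First I will mark negatives from possible UniProt matches as "undetermined". That includes our own translations, since identity matters and provenance does not.

The step that matters most is running TMHMM directly on all the original sequences. I will run SignalP too, because its absence is equally suspect, and keep the old tables for domains.

If I have to work through InterProScan alone, I must force a fresh calculation. I will disable precalculated lookup and confirm that any local installation includes the predictors. Failing that, I will make one conservative substitution in a working copy, away from the termini, hydrophobic stretches and catalytic motifs. Renaming the header would achieve nothing. I will log the edit and use the original everywhere else.

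The evidence for this fault is thin, and versions may differ, so I want a control. I will submit a known UniProt membrane protein, such as human BACE1, both unchanged and altered. A helix appearing only in the altered copy means I need the workaround.

Next I will compare the termini with homologs and transcripts, because truncation can also remove an anchor. BACE-like proteins should be roughly 100 residues longer than cathepsins. Then I will look at helix positions. One at the N-terminus may be a signal peptide, while a C-terminal one beyond the peptidase domain supports anchoring.

I will write "predicted soluble" only where the predictor demonstrably ran on a complete sequence and found no anchor.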